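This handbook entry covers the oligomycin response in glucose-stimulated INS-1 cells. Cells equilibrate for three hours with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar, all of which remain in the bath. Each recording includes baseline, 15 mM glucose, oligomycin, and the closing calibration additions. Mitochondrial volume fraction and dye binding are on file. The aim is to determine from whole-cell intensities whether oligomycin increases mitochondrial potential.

At 7.5 nM, TMRM is nonquenching. Oligomycin's false hyperpolarization arises in quench-mode rhodamine 123 recordings, which assume constant mitochondrial brightness. That assumption is absent here, so use the ordinary analysis.

1. Measure background-subtracted whole-cell fluorescence in both channels, because TMRM uptake also depends on plasma membrane potential.
2. Apply the kinetic calibration with the stored volume and binding values, because dye redistribution lags behind voltage.
3. Compare millivolts before and after oligomycin, and report the difference as measured, since it reflects mitochondrial potential.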